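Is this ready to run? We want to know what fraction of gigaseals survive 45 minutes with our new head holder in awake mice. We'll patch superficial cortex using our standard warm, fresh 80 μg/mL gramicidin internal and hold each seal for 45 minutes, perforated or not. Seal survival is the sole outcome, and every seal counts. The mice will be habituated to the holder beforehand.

Best answer: Struggling against unfamiliar restraint is the obvious concern, and you've addressed it with habituation.

Your long hold does resemble a familiar waste of time, which is persisting with an attempt after its prospects have gone. With that solution in vivo, patches whose series resistance exceeds 100 MΩ at 10 minutes reportedly never give usable access. Someone collecting intracellular recordings would lose 35 minutes on each.

Some of your patches may well stall too, but the loss arises only when a stalled patch provides no data. Yours still tells you whether a seal lasts 45 minutes, which is your entire question.

So go ahead as written. Start the clock at seal formation, hold until the seal fails or the time is up, and report survivors as a fraction of all seals obtained.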